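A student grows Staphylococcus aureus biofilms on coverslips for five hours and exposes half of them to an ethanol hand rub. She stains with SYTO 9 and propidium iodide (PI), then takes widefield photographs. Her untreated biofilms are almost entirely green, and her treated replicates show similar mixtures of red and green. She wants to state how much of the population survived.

**1. What can she conclude from these photographs?**

Among imaged cells, survival is at most the green fraction, and damage is at least the red fraction. SYTO 9 labels the cell edge as well as nucleic acids, and PI does not replace it there. Cells apparently emptied of nucleic acids show no red but keep a green outline, which looks solid in widefield. Good controls and matching replicates cannot exclude this.

**2. How can she improve the estimate?**

She should resolve the green cells by structured illumination microscopy, viewing treated, untreated and killed samples in separate channels. She counts PI-free green interiors (I), red interiors (R) and hollow green rings (H). The intact fraction is I/(I+R+H). If half the green cells were hollow, her original estimate would be twice the correct value.

**3. What else needs verifying?**

Findings vary between laboratories, so she must see whether her strain forms rings at all. She should also look for red shells around green interiors, which suggest extracellular nucleic acids and, if common, invalidate both limits. Demonstrating survival requires colony counts.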